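It seems safe, when imaging a mouse's brain, to suppose that the indicator leaves the neurons as they were. In the dentate gyrus, however, abundant slow calcium indicator increases excitability, possibly by binding up calcium. Seizures can follow weeks later, and the rising activity could be mistaken for learning.

Students of cell migration face a quieter version. Fly fat cells carrying the actin marker GMA-GFP look normal, yet travel at an altered speed, for reasons still unknown. Only timing cells without the marker reveals the change.

In both, an effect of the tool is easily credited to something else.

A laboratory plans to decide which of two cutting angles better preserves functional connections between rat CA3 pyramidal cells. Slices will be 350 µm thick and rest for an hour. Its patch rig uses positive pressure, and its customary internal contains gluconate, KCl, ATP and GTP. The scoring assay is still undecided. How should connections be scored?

The customary assay would apply one solution to the living structures in both groups. Equal exposure makes a comparison look fair, but can displace both values and obscure their difference. The pipette contents correspond to the indicator or marker, although here the error runs toward silence. Both angles could seem destructive, with the blade blamed for what the pipette did.

Whole-cell recording can itself mask these connections, possibly through ATP and GTP spilled before sealing. Stable recordings yield 1% or less, against 4–5% for nucleotide-free patching or voltage imaging. Begin, therefore, with one angle, and interleave standard and ATP/GTP-free internals in separate matched slices, testing roughly 500 directions each. Omitting nucleotides, unlike omitting a marker, may cause rundown, so monitor it. Trace the filled cells too, since frequent contacts between silent partners argue against severed axons. If omission raises detection, score both angles with the nucleotide-free solution.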